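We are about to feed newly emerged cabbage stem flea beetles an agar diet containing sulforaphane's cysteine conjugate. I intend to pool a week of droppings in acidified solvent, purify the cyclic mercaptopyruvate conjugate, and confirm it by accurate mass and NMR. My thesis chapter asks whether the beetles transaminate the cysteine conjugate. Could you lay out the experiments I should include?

Put crude-extract LC-MS first, because the purified compound cannot answer your question. A 4-amino analogue, which retains the cysteine nitrogen, partly converts to your 4-hydroxy compound during purification, by an unmeasured amount. Stored, acidified extracts are already rich in the hydroxy form, but how much arises inside the beetle is unknown.

1. Compare crude extracts from supplemented and precursor-free agar. Look for [M−H]− 296.009 and the amino form at 295.025, earlier on reversed phase. A missing amino peak may already have converted.

2. If it is present, feed [¹³C₃,¹⁵N]cysteine conjugate. The amino form gains four daltons and the hydroxy form three, so use retention time to distinguish them at m/z 299.

3. Reinject any amino fraction you collect over time, looking for hydroxy form to replace it. State that hydroxy yields may include converted material.

4. Try tissue extracts with and without keto acid, and with and without oxygen, measuring both products. Oxygen independence does not exclude oxidation.

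Write the chapter with both transamination and amino-group oxidation open unless the enzyme assays distinguish them.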